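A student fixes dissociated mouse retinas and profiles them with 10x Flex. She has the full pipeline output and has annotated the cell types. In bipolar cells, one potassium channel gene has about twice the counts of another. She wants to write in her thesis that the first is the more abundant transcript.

Flex counts arise when probe pairs bind RNA and are ligated. Most genes have about three pairs, whose counts are summed.

**1. Does her twofold difference establish greater abundance?**

No. Probes for one gene can differ more than a hundredfold, so one may supply almost everything. At equal abundance, three comparable probes could give triple the total of one working probe.

**2. What should she calculate?**

Using the raw probe-by-barcode matrix, she should average each probe over real cells from all retinas, including zeros, and compute r = probe mean / highest probe mean for that gene. She can then drop probes with r below 0.2, average the remainder within each cell, and normalize. Ratios for barely detected genes are unreliable.

**3. How far can she trust the result?**

The adjustment has not been shown to improve accuracy and does not measure absolute abundance. She should confirm that dominant probes mark the expected cells, then compare with cutoffs of 0.1 and 0.3 and with default sums. If the order changes, she should leave it unresolved.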